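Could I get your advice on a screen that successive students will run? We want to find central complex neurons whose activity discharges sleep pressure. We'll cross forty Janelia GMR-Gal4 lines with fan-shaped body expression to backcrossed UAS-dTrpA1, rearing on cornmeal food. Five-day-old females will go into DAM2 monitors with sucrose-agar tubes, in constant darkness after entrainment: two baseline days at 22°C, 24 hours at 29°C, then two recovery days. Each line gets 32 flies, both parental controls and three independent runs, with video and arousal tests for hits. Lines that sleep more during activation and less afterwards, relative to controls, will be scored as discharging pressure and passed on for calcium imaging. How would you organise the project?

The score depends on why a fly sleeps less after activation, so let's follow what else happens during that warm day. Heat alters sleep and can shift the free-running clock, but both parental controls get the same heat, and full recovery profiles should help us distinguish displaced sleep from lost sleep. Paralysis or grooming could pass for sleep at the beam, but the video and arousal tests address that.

We also have to ask where else the channel opens. Fan-shaped body expression does not exclude expression in the ventral nerve cord, which is common in GMR lines. Our score treats the later sleep loss as a consequence of the extra sleep, yet a day of driving cord neurons could have its own after-effect on activity. One population might then supply real sleep and another the apparent rebound. Expression images would show that both are present, but only removing one can tell us what each contributes.

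This may affect few lines or many, so I would make subtraction the standard step between screening and scoring. Have students run each candidate alongside a tsh-Gal80 version and matched controls, verifying with a reporter that cord signal is lost and the target cells remain. They should test separately whether Gal80 changes the sleep gain at 29°C and the loss back at 22°C. An intact gain without the loss means a sleep-promoting line with no evidence of discharge. Lines keeping both go to imaging, with homeostasis possible but still unproven.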